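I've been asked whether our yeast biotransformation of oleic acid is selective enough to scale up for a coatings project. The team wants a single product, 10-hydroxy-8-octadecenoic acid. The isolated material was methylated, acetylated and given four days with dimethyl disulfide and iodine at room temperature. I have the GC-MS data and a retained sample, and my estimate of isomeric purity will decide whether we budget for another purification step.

Most people would integrate the sulfur-containing isomers and report their ratio as selectivity. That could condemn a perfectly selective process. A single allylic acetate gives mainly two mono(methylthio) alkenes, because sulfur replaces acetate and can attach at either end of the allylic unit. Tris(methylthio) products are still minor after four days.

I'll use this run only to locate that unit. For carbons 8 to 10, the flanking masses are 113 and 143. Adding 86 gives m/z 199 and 229, which I'll trace across the thioether peaks of mass 342. The tris compounds, of mass 436, should give 173 and 203.

The purity judgment needs the retained sample. I'll hydrogenate it over Adams' catalyst ahead of any hydrolysis, acetylate, methylate, and examine alpha-cleavage ions for oxygen at carbon 10, carbon 8 or elsewhere. Oxygen solely at 10 would support our target.

Skipping acetylation would give mainly the normal bis adduct, but any acetonitrile/HCl hydrolysis afterward would destroy it and restore the misleading pair.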